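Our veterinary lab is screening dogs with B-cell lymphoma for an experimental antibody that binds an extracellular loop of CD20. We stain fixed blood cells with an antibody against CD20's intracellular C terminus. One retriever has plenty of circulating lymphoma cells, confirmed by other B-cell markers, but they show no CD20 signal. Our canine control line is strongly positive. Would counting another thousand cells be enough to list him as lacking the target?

No, because every extra cell would be tested for the same intracellular epitope, and the treatment binds elsewhere. If splicing changed the tail but preserved the outer loop, the whole clone could look negative and still bind the drug. A control line making the normal protein would stain as usual.

Record "CD20 cytoplasmic epitope not detected" and get fresh blood before treatment. Stain unpermeabilized cells with a validated antibody to the canine extracellular region, ideally the labeled therapeutic itself. From the same draw, amplify and sequence the tail-encoding region of the transcript, running your positive line in parallel. Simply measuring total CD20 RNA will not tell you which form he makes.

Surface binding together with altered tail splicing argues that your first stain missed the target. No staining at either site and little transcript argue for low expression in his circulating cells.

I am extrapolating from limited evidence on human DLL3 and cannot say whether this happens with canine CD20. Keep his eligibility open while you check.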